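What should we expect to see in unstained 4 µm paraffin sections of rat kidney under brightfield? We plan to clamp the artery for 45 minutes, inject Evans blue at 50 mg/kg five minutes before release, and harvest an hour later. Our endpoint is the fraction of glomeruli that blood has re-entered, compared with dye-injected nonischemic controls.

You are looking for an injected colour in a very thin, processed slice, where something obvious in the whole organ can vanish, possibly from lack of depth or from extraction. That misleads people when their answer depends on dye outside vessels: tubules full of leaked albumin can look blank and be scored as healthy.

Your endpoint, however, depends on dye inside vessels, which stays clearly visible. Leak may well go unseen on your slides, but it cannot change which glomeruli contain blue blood.

Go ahead as planned. Expect blue red cells where blood arrived after release, and unstained cells where old blood remained. Wholly unstained glomeruli suggest failed reflow, and swollen vessels packed with blue cells suggest entry followed by trapping. Expect colourless tubules too, and simply count the glomeruli with blue capillary contents as a fraction of the total.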